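A pass-or-fail test designed around strong positives can turn away weak but real ones. When drug binding sites are mapped with a light-activated analogue, a site often counts only if excess drug prevents labelling. Real sites for weak, greasy drugs can fail, possibly because the analogue holds on more tightly, so failures are best considered unresolved.

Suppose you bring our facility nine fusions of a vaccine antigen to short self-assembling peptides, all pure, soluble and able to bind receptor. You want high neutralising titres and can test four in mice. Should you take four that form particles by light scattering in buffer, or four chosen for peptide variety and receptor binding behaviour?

The first route gives one assay a veto, which falls hardest on candidates with subtle effects. Visible particles, like blocked labelling, are encouraging when present but inconclusive when absent, and insisting on them could cost you an effective construct.

We recommend the second route, because an apparently monomeric fusion can substantially outperform unfused antigen in animals. Book surface plasmon resonance with immobilised receptor. We inject fusion and unfused antigen at 200 nM for two minutes and record fifteen minutes of dissociation, about six times each. Slowing beyond replicate scatter favours a construct, but is not a validated predictor. Keep your four varied, include apparent monomers, and immunise alongside unfused antigen.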